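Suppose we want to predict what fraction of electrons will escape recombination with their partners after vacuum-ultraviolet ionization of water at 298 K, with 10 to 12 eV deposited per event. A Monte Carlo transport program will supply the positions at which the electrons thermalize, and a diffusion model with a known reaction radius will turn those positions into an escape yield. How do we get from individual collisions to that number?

Work backward from the yield. In the simplest model, a pair with no mutual force starts at separation r and reacts on contact at radius R. Its escape probability is 1 − R/r for r greater than R. Overstated separations therefore overstate escape.

Separation arises from a random walk. With n = 33.4 molecules per nm³, the elastic mean free path is λ = 1/(nσ). Direction is forgotten over a length λ* = λ/(1 − g), where g is the mean cosine of the deflection. When elastic deflections dominate, a long stretch of path s adds about 2λ*s to the mean-square displacement. Energy loss sets s, while flight length and angle jointly set λ* at each energy.

Amorphous-ice data have the longer elastic mean free path, and used isotropically they place slow electrons beyond radiolysis estimates. A constant multiplier changes the size of λ* but not its energy dependence. The factor of about twenty that matches radiolysis leaves poor fits at low and high energies. This leads to the procedure.

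First, take λ from liquid-derived data and sample the angular distributions paired with it. This fits better overall, though radiolysis agreement stays incomplete. Without angles, isotropic deflection with the liquid momentum-transfer cross section preserves λ* but fits less well. Ice inelastic data can still set s.

Second, since results vary by laboratory, repeat with only the elastic input changed to ice. Run each with and without transient anion capture, an assumed process that also shortens distances at 5–15 eV.

Third, compute the root-mean-square electron–partner separation at 8.0–14.1 eV, locally ejected electrons included. Three Gaussian coordinates of width w give a radius of √3w, which radiolysis models put at 6.9–8.3 nm. Compare also with photoinjection distances below 2.5 eV and, approximately, continuous-slowing-down ranges above several hundred eV. A target used in tuning is no independent test.

Finally, average the escape probability over the individual pairs. If both datasets miss the benchmarks, first revisit energy loss, capture and the distance definition. If ice satisfies all three, it can serve, with the yield's sensitivity reported. If ice overshoots and liquid fits better, quote the yield from the liquid separations.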